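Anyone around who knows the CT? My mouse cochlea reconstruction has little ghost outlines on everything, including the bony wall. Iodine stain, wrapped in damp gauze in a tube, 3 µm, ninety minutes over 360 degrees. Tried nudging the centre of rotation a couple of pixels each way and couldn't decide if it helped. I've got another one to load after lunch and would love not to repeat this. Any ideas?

My best bet is that the cochlea moved during the scan. Ghosts on the bony wall suggest the whole specimen shifted, and damp gauze can relax or dry enough over ninety minutes to do that. A centre of rotation error is less likely, though two pixels is too narrow a search to exclude it.

Before lunch, flick between the projections at 0 and 360 degrees, or subtract them. They should be nearly identical.

- If the cochlea has moved relative to the tube, the packing is the problem.
- If both have moved together, suspect a loose holder, creeping wax or source drift. Tighten the mount and warm up the source.
- If they match, reconstruct one slice with centre offsets of about 20 pixels each way, then refine around the sharpest. A wrong centre gives even halos in a 360 degree scan, whereas movement tends to give lopsided doubles and streaks.

For the next one, blot it and wedge it gently in a snug tube or sealed pipette tip, using rigid foam against the bone. Cover it with its storage liquid, remove bubbles and seal it. If the stain is aqueous, 1 to 2% low melting point agarose also works well. Rinse off loose iodine first, and clamp or glue the tube to the holder rather than using putty.

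Mount it now if you can, so it can settle in the scanner over lunch, with the source on for the last 20 to 30 minutes. Then take two projections at the same angle ten minutes apart, and start once there is no visible shift. Turn on reference scan drift correction if you have it. If it still creeps, run three 30 minute scans, then register and average the good ones.

Keep this morning's raw projections, as the software's movement correction can often rescue a slow drift.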